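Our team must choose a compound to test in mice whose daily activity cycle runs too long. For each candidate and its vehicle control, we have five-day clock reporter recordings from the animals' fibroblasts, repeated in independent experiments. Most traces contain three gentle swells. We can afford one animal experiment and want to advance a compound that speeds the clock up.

Three swells supply just two intervals, so this choice rests on very few landmarks. Write a landmark's time in cycle n as tₙ = t₀ + nτ + eₙ, where τ is the period and eₙ is displacement caused by changing waveform. Its mean interval is

(t₃ − t₁)/2 = τ + (e₃ − e₁)/2.

If a compound broadens the last swell so that it rises two hours early and falls two hours late, rising crossings give τ − 1 and falling crossings give τ + 1. Replication preserves shared bias, so both can be significant with the clock unchanged.

Therefore, on one detrended window, estimate period separately from peaks, troughs, rising mean-crossings, falling mean-crossings and the fit A·exp(−kt)·cos(2πt/τ + φ). Test each against vehicle using 10,000 within-experiment label permutations and Bonferroni correction. Never average the five.

Favor candidates that shorten by all five measures. Support from only one is tentative, and significant opposing effects leave a candidate unresolved. No estimator is proven best, so confirm with a second reporter before committing mice.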